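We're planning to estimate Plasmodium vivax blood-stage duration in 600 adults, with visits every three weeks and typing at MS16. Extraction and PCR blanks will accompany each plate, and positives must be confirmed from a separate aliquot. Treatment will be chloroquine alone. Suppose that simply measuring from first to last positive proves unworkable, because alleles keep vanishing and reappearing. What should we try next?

Sporadic positives make most people think of contamination, but your blanks and independent confirmation cover that.

The deeper difficulty is that a reappearance has two readings: something was there all along and was missed, or it ended and an identical successor arrived. Modelling can't create the information needed to separate them, and may resolve doubtful cases mostly one way.

Chloroquine spares the liver stages, so your successor is a relapse sharing the MS16 allele. The natural next move is a hidden-history model with relapses, but with one locus and constant rates, these tend to carve long infections into several short ones. Expect both duration and time to relapse to be underestimated, making turnover look faster than it is.

Do fit that model, allowing for treatment and prophylaxis, and anchor detectability with samples taken a day apart, starting around 0.5. Then simulate your design over a range of detectabilities, shapes and relapse rates, with durations reaching several times your result, and refit using identical priors. Unless those long durations are recovered, publish the estimate as a probable lower bound on the mean detectable by genotyping. Don't multiply it by a correction factor. Show the range of true means that could have produced it.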